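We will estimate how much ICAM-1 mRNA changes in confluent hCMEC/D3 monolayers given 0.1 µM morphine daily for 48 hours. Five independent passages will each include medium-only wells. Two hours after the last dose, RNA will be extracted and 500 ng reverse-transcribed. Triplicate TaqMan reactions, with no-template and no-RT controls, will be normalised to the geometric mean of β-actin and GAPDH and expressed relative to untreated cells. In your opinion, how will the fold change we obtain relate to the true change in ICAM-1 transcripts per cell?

Let's start with what we actually measure, which is ICAM-1 message divided by the geometric mean of two reference messages. That ratio tracks ICAM-1 per cell as long as the references per cell hold steady, so we should ask whether morphine could move β-actin and GAPDH. Opioid signalling can affect the cytoskeleton and metabolism, and any shared shift would appear in our result, inverted.

How big would it have to be? To manufacture a twofold ICAM-1 rise, both references would have to halve, or one would have to fall fourfold. Even a false 1.5-fold rise needs both to drop by a third. But we are giving 0.1 µM, a clinically relevant concentration far below cytotoxic levels, to confluent cells that are barely growing. We have little reason to expect the growth arrest, hypoxia or metabolic upheaval that moves these abundant transcripts so far, and rearranging actin protein needn't change its mRNA. As a rough estimate, any shared drift would be within 10 to 20 percent, which matters only if the ICAM-1 effect is similarly tiny.

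We also get a check for free. Because every reverse transcription starts with 500 ng, a real reference shift would show up as a consistent difference in raw Ct between treated and untreated wells across our five passages. That would miss a global change in RNA per cell, but such a change is similarly unlikely with this mild treatment.

So we should expect our fold change to be a good estimate of the true change in average ICAM-1 transcripts per cell, within ordinary qPCR and passage variation, with no substantial bias in either direction. It describes the cells two hours after the last dose, and if it comes out near one, we should read that as little change at that time. We can run it as planned.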